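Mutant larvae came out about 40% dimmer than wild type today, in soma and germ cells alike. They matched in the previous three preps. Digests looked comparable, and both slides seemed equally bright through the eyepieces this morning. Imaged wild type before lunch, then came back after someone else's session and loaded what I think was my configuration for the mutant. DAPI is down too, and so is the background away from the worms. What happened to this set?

The imaging settings most likely changed between sessions. DAPI and the empty background both fell, while the slides looked equal by eye, which points to the microscope.

Compare the metadata from the two sets for laser power, exposure, gain, binning, objective, filters and any pinhole setting. If those match, suspect something unrecorded, such as a neutral density filter left in or a change in illumination output.

The quickest check is to reimage both slides back to back on fresh fields, reusing the settings from a morning file. I'd expect them to match. If the mutant is still dimmer, check the oil and mounting, then restain both together.

Use the new images for quantification rather than rescaling today's, and keep the slides cold and dark until then.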